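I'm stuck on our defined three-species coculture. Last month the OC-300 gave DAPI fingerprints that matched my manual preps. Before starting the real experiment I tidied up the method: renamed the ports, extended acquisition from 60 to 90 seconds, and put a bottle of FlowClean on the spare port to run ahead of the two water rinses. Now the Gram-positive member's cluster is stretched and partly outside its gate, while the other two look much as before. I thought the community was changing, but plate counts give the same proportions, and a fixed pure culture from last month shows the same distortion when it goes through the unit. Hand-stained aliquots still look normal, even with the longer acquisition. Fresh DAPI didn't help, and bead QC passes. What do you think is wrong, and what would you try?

I suspect the FlowClean is too strong and residue is reaching your samples. It is the only new chemical, and used neat or even at 10% it can distort fingerprints despite two rinses. Its protease and detergent could alter one species while sparing others and the beads.

Flush thoroughly, replace the rinse water, and run your fixed pure culture several times without FlowClean. Then reintroduce it. Recovery followed by renewed distortion would settle it, and a hand-stained aliquot spiked with 0.1 to 1% cleaner makes a useful cross-check.

If confirmed, dilute it to 1% in ultrapure water and keep both rinses. Recheck each species' pattern and the blanks, expecting a few percent cell carryover. If 1% still distorts, try five or six rinses plus a buffer prime, or clean only at shutdown.

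If omitting FlowClean doesn't help, check that each renamed port draws the right liquid and volume, then revert to last month's method.

Keep your gates unchanged, and hand-stain until the reference looks normal at both ends of a run.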